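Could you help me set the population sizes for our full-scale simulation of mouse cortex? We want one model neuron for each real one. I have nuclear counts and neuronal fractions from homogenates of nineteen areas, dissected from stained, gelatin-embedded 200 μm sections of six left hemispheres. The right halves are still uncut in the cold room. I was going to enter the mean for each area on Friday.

Count those right cortices whole before Friday. Even careful dissection from sections can leave totals around 25-30% short, so your model could lack over a quarter of its neurons.

Match the left side's borders and white matter treatment. For each mouse, divide the intact count by the nineteen-area sum, then multiply its regional neuron numbers by that ratio. Average afterwards and enter those values. This assumes symmetric sides and uniform fractional loss.

Until then, use 1.4 as an explicitly borrowed multiplier. It rests on little evidence, so run simulations spanning at least 1.25-1.6.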